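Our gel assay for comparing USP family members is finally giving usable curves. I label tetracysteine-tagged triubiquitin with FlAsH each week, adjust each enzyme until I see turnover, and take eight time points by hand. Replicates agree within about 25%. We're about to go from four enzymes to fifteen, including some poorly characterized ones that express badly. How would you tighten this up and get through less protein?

I'd start by replacing weekly labeling with one large substrate batch, since that is a likely source of scatter. Remove free dye, quantify it and freeze single-use aliquots, checking one against fresh material. Aliquot the enzymes too, and include the same reference USP every day.

Before committing to that batch, compare labeled and unlabeled chains by Coomassie with each enzyme. FlAsH impairs USP54, and adding enzyme until you see turnover would hide such an effect. Your other USPs may be unaffected. If any is slowed, or USP54 is on your list, use TAMRA maleimide on a single C-terminal cysteine of the proximal ubiquitin, and check it the same way.

Next, replace individual adjustment with a fixed screen at 1, 10, 100 and 1,000 nM for 30 minutes. Follow with five time points at the best concentration, starting and quenching with a multichannel pipette at a controlled temperature. A 15 µL reaction supplies five 2 µL samples. Low-binding plastic and 0.01% Tween 20 limit losses of dilute enzyme.

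Quantify intact trimer as a fraction of total lane fluorescence to cancel loading errors, fit the decay, and divide the rate constant by enzyme concentration. This approximates kcat/Km if substrate is well below Km, so check that halving the substrate leaves it unchanged. Keep reductant constant and don't boil samples, because heat and thiols can strip FlAsH.

Estimate active fractions with a ubiquitin propargylamide gel shift where the enzyme reacts, so poor preparations aren't mistaken for slow enzymes. Try other linkages before calling an unfamiliar USP inactive.

If gels become the bottleneck, fluorescence polarization in 384-well plates gives a whole curve from 10 to 20 µL, though you'll still need gels to see which bond is cut.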